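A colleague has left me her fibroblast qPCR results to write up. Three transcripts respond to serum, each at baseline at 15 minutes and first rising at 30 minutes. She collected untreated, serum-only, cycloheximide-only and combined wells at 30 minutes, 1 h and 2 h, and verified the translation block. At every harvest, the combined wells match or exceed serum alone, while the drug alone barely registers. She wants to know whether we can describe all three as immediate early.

Could these only appear independent of new protein? That happens when resistance is measured well after a transcript starts rising. An initially suppressed RNA then has time to recover, probably helped by stress signaling and missing feedback repressors, and a late sample hides the suppression.

Here, though, the first drug comparison was at 30 minutes, which is when these transcripts first rise. There is no earlier stretch of induction in which a deficit could have come and gone. The ordinary reading holds.

I will do the usual arithmetic on linear expression values, taking inhibition as 1 − (combined − untreated)/(serum − untreated). Because the combined wells are at least as high as serum alone, this is zero or negative at each harvest, comfortably under the conventional 20% limit. Negative values simply indicate superinduction, which fits the class. Subtracting the drug-only level in the numerator instead should hardly change anything, since it is so close to baseline.

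No further experiment is needed. I will describe all three as immediate early and give the sampling times in the legend.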